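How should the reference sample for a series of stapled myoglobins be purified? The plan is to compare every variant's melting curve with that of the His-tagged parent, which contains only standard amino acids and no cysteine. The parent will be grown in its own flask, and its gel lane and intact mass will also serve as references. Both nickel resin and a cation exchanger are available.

Staple chemistry produces a dimer band when one chain's free cysteine attacks another chain's unreacted electrophile. Stapling variants of myoglobin carry both groups and can oligomerize when tagged and nickel-purified, which is why they merit another route. For a simple encounter between chains, the linking rate is k × [free cysteine] × [unreacted electrophile], where k is a rate constant. Both concentrations are zero for this parent, so the rate is zero on either column. Bind it to nickel, wash, elute with imidazole, and exchange it into the common assay buffer.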